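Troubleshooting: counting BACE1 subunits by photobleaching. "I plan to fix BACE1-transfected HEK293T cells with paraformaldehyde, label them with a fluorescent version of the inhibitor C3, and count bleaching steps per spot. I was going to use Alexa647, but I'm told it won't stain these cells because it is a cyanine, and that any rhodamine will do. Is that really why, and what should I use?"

**Cause.** That explanation is only a possibility. Alexa647-C3 does fail on fixed cells, although it stains live overexpressing ones. It is also over 100 times less potent than C3 carrying Alexa488 or Alexa568, both rhodamines. Yet the extra charge or built-in spacer of Alexa647 could account for the potency gap instead, and the reason fixation defeats it is unknown.

Nor can you choose by dye family. A silicon rhodamine with its linker costs a different BACE1 inhibitor roughly 100-fold in potency. Any new conjugate needs to be compared with its parent in one assay and tried on both live and fixed cells.

**Remedy.** Switch to Alexa488-C3, which stains fixed cells.

1. Fix for 15 minutes in 4% paraformaldehyde, then rinse three times with PBS.
2. Preincubate a control coverslip with 2 µM unlabeled C3.
3. Stain sample and control for 15 minutes at room temperature, starting at 100 nM probe, and wash.
4. Image both with identical settings.

Use the control to establish the nonspecific background, and record your bleaching traces from the Alexa488-C3 sample.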